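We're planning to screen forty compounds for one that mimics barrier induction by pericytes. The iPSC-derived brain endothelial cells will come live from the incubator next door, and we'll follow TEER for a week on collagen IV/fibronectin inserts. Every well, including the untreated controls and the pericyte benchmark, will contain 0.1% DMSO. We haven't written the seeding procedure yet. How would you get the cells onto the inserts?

People usually worry first about solvent effects, but your DMSO is matched throughout. I'd think about the fact that even your "untreated" cells will have just been detached and replated. A preparatory step can provoke a response that lowers performance, and anything that eases it then looks like a stimulant. Something similar probably occurs when vessel cells are given plasmid DNA: they seem to mount an immune reaction, and a drug aimed at that reaction boosts expression.

In your assay, plating stress can cut monoculture resistance roughly in half, and pericytes reverse the loss. Your benchmark could therefore represent repair alone. I suspect that some compounds would score for the same reason, leaving you with hits that do nothing for a healthy barrier.

Use ROCK inhibitor at seeding, even though your cells arrive unfrozen. After 15–20 minutes in Accutase, pool them in endothelial medium containing 10 µM Y-27632 and seed every insert from that pool. At 24 hours, exchange both compartments for medium without it, and then add compounds or move inserts over pericytes. Don't rely on confluence or junction staining to validate the controls, since weakened sheets look normal. Check that their TEER stays high through the week, and count as hits only compounds that reproducibly exceed it.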